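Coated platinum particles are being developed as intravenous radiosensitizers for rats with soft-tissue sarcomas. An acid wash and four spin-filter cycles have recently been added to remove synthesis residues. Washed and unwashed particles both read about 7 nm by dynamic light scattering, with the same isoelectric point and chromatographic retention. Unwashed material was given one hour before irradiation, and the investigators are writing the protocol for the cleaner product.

Seven nanometers lies where renal filtration falls sharply, and those spin filters may have removed the fastest-clearing particles. Scattering scales as diameter⁶, so a 4 nm particle contributes one sixty-fourth as much as an 8 nm particle. Its loss barely registers, and matching surface chemistry cannot exclude it.

Taylor dispersion with ICP-MS instead weights by platinum mass. Flow at speed u through a capillary of radius r gives dispersion K = r²u²/(48D). At mean elution time t, temporal variance is σ² = 2Kt/u². Therefore D = r²t/(24σ²), and diameter is kT/(3πηD), for thermal energy kT and viscosity η. Run both products, resolving fragments with summed Gaussians.

Diameter only suggests clearance, and the supporting mouse evidence is slim. Therefore measure platinum after treatment doses of each product at 1, 4 and 24 hours and 7 days, in at least three sarcoma-bearing rats per point. Include blood, tumor, kidney, liver, spleen and in-field tissues. Select a time when the sarcoma still holds abundant platinum but blood and surrounding muscle have largely lost it.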